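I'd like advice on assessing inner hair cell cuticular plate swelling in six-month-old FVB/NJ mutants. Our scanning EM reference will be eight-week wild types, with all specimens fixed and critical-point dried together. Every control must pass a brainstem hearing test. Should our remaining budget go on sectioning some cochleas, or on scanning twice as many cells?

Drying distortion is the usual fear, but processing everything together makes it an unlikely source of a group difference.

My concern is that a contour is being asked to supply a diagnosis. Different processes can build the same form, and a count based on form collects them all. In bird tissue, a blood vessel packed with small Leucocytozoon parasites can resemble one giant encapsulated stage. Examining the wall and contents helps reveal which it is.

Your equivalent of that vessel is a healthy older cell. In wild-type FVB/NJ mice, the plate can enlarge and bear a small knob by about four months, and overhang supporting cells by six. Passing a hearing test doesn't exclude this. Against eight-week controls, you could blame the mutation for ordinary ageing, and doubling the cells would only make that error more precise.

Choose the sections, and add six-month wild types on the same background. You need your own baseline, since this unexplained change is documented in only one colony. Match cochlear position and viewing angle, and base your surface criteria on those animals. Then examine radial sections from both groups by transmission EM. Accept an evenly dense plate as normal even if it overhangs, and look for interrupted matrix or a plate shifted to the cell's edge as evidence of pathology.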